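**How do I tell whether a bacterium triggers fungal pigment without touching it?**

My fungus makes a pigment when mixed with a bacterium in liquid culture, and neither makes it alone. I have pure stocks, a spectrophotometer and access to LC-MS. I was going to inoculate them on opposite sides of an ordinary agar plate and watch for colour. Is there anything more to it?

Yes, the fungus has to stay sparse. A plate with food throughout, including standard minimal medium, yields dense mycelium that may scarcely colour. The likely explanation is too little inducer per cell, which is easily mistaken for a need for contact.

1. Make the bulk agar with 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. Add no carbon or nitrogen, as everything else depends on this.
2. Remove two 15 mm circles from opposite sides. Vary their separation between plates, since no best distance is established.
3. Refill each hole with an agar suited to its occupant, such as minimal agar with 1% glucose, 10 mM nitrate and required supplements for Aspergillus, or M79 for Streptomyces.
4. Put 1 µL of spores on each plug. For those organisms, use 5 × 10⁶ fungal and 5 × 10⁸ bacterial spores per mL.
5. Include plates without the bacterium to reveal any pigment caused by starvation. Resist adding nutrients to prevent it.
6. Incubate for about seven days at 30°C, adjusting for your species. Choose a spacing where the facing hyphae colour before contact and the far side stays pale. If colour is faint, lower fungal density before calling it negative.
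7. Rule out fine or buried hyphae by enclosing the bacterium in dialysis tubing. Alternatively, replace it with 10 µL of sterile-filtered, seven-day culture supernatant on a small plate. Expect paler colour either way.
8. Cut a grid of 1 cm squares across both colonies and extract each in 3 mL of acetonitrile, acetic acid and water (79:1:20). Check that absorbance, at 400 nm for yellow pigment, tracks your compounds by LC-MS.

The evidence for this layout is qualitative, comes from one species pair and does not separate density from nutrient effects. Run your ordinary plates alongside it, and check that your fungus can spread off its plug. Success will not establish signalling at a distance in nature.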